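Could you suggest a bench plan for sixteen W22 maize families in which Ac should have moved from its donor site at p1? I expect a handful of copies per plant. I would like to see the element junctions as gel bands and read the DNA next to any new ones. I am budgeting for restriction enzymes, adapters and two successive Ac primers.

Digestion, adapter ligation and nested PCR would work, but you would spend extra steps and oligos on junctions available without them. The following gives discrete, authentic Ac junctions despite the repeats in maize.

1. Order an outward Ac primer able to anneal at 72°C, with a 19-base 5' tail. Also order the tail alone and several walkers comprising that tail, ten degenerate bases and a 3' six-base palindrome.
2. Mix 35 ng DNA, 0.2 µM Ac primer and 0.4 µM walker, using one walker per tube. Include tubes with each primer alone.
3. Anneal at 72°C for 20 linear cycles, then at 60°C for two cycles.
4. Dilute every reaction 25-fold into fresh mix with 0.4 µM tail primer. Run 26 cycles, annealing and extending at 72°C.

The share of insertions recovered is unknown, so keep families that show nothing new. Faint control smears are fine. For walker-only bands, first try a single 60°C cycle, and sequence any Ac-only bands before changing that primer. When bands require both primers, clone and sequence a few, confirm that Ac runs beyond the primer into a flank, and process all sixteen families.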